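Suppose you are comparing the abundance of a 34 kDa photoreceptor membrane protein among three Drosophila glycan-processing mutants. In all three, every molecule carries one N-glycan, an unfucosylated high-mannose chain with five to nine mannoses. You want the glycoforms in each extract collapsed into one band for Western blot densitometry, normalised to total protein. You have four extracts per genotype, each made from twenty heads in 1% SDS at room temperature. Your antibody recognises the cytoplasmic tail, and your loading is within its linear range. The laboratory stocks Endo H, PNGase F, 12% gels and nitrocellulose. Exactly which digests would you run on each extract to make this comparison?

Start with the protein as it sits in the extract, coated in SDS and carrying one sugar chain of variable length. Removing that chain will bring the glycoforms together. Your antibody binds the cytoplasmic tail, away from the sugar, so digestion should not alter recognition.

Either enzyme handles ordinary high-mannose chains. Endo H, however, needs a particular mannose branch, which some five-mannose forms in pathway mutants lack. PNGase F does not depend on that branch. Its familiar weakness in insects is a type of core fucose, but your chains have no fucose. PNGase F therefore covers everything here, and a parallel Endo H digest would add nothing to an abundance measurement.

Next, consider what happens in the tube. Standard instructions begin with boiling, which can aggregate membrane proteins so that they stay in the well and never get counted. Your SDS extraction should already expose the chain adequately. SDS also inactivates PNGase F, but the usual dilution and addition of NP-40 protect the enzyme while keeping your protein soluble. Loading the reaction directly in sample buffer avoids any cleanup losses.

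On a 12% gel, the product should run roughly one to two kilodaltons below the starting material. You need an undigested reference to recognise that shift and any leftover material, but one pooled lane is enough because you already know every molecule is glycosylated. After digestion, the protein should transfer to nitrocellulose equally across genotypes, and your loading is already in the linear range.

Run one PNGase F digest per extract, twelve in all, using equal protein in reaction buffer with 0.5% SDS and 1% NP-40 for two hours at 37 °C. Do not boil at any stage, because aggregation is a risk. Include one pooled, undigested lane per gel to confirm the shift. I am confident this will give single, comparable bands.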